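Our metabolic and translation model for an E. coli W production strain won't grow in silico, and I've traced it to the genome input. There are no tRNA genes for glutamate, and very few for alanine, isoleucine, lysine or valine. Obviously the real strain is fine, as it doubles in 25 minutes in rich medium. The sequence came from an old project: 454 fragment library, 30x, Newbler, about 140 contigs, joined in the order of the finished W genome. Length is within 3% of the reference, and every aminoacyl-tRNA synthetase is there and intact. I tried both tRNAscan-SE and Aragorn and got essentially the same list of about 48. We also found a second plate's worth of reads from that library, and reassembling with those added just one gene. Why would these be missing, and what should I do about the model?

The genes were almost certainly lost as repeats during assembly and contig ordering. An E. coli draft made this way can lack about half its tRNAs while its length and protein genes look normal, so 48 is unsurprising. I'd build the model on the finished W genome instead.

The amino acids affected are the giveaway. In E. coli, the glutamate tRNA genes sit in the spacers between the 16S and 23S genes of the rRNA operons, as do the main isoleucine tRNAs and several alanine tRNAs. Most lysine and valine tRNAs lie in tandem arrays of near-identical copies. Unpaired 454 reads can't span the operons and struggle with the arrays, so Newbler breaks contigs there, and any short contigs from the repeats are easily dropped by a length cutoff or left unplaced during ordering. The whole locus tends to vanish without leaving even one copy, which is how an amino acid ends up with no tRNA at all. More reads of the same length won't help, and both tRNA finders agree because the sequence is missing from their input.

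To confirm it, run tRNAscan-SE on the finished genome, where you should find 80 to 90 genes, and check whether the missing ones fall at your contig joins. Also scan Newbler's 454AllContigs.fna, though it may hold only some of them, or map the raw reads to the reference. Normal coverage over those loci supports an assembly artefact, provided you keep reads that map to several places. A lone tRNA missing from unique sequence deserves a closer look.

For the model, the choice depends on how much your strain differs from W:

- If it is a close derivative, use the reference and add your known engineered changes. Be wary of carrying over 454 indels in homopolymers, which create false frameshifts.
- If you need to keep the draft, add the missing tRNA and rRNA genes from W at their reference copy numbers, and record them as inferred.
- If its history is uncertain, get a long-read assembly, which should resolve all seven operons and the arrays.

Restore the full set, because adding one glutamate tRNA might allow growth while distorting anything based on gene dosage. Before rerunning, check that every sense codon has a decoding tRNA, allowing for wobble. The isoleucine tRNA that reads AUA is often mislabelled as methionine, which could block growth again.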